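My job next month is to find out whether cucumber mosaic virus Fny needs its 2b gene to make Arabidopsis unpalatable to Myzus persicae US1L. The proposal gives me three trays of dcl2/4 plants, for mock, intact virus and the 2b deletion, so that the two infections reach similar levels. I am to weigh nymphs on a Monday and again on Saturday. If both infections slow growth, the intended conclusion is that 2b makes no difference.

The detail that stops me is that every tray is dcl2/4. That host evens out titers, but intact virus there does not give the normal feeding response. On infected Col-0, aphids drink less sap and recover on healthy plants. On the mutant with intact virus, they drink as much or more and stay stunted, which points toward toxicity. Only the deletion virus deters them in the mutant. I could get two matching weight reductions from different responses.

I need six groups, then: mock, intact and deletion in each genotype. They must share a batch, since batch differences could contribute to an apparent host effect. I will measure titers to confirm that the mutant has evened them out.

For growth, I will take at least 24 one-day-old nymphs per group and keep the Monday and Saturday weighings. Each rate is (ln final weight − ln initial weight)/5.

On Saturday, all the aphids move to healthy Col-0, including the mocks. I will reweigh them and compare their new growth rates with those of transferred mocks from the same genotype. My first comparison will be recovery from intact virus in the two hosts. A mismatch means that intact virus in the mutant cannot stand in for normal infection, while a match still needs feeding data.

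Could I skip the recordings? No, because aphids on plants expressing only 2b grow poorly and recover without ever feeding less. I will record 12-hour electrical penetration graphs from about 15 adults per group, and compare phloem ingestion time with mocks overall and in each six-hour half, as differences can appear late.

If the deletion virus in dcl2/4 matches intact virus in Col-0, I can say that 2b is unnecessary for triggering deterrence in that mutant. I am ordering three trays of Col-0 and booking the recording rig.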